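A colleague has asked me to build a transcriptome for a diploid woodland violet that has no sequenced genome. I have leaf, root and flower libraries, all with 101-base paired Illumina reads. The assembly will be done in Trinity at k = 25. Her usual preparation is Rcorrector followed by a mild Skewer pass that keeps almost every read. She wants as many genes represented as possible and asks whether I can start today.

Matching the trimming to the assembler comes first, and here that means keeping her mild Skewer pass. Light trimming becomes a serious problem with SOAPdenovo-Trans at k = 25, where it can forfeit something like half the BUSCO recovery. That program would need corrected reads, adapter clipping and a Q15 sliding window, even at the price of a quarter of the data. This job uses the same k, but it uses Trinity, which tolerates lightly trimmed reads and usually recovers slightly more genes from them. Strict trimming would buy a cleaner assembly at a small cost in genes, and genes are what she wants.

I can go ahead as usual. I will archive the raw files and run Rcorrector on all three libraries, since correction generally helps completeness. I will then run Skewer with her settings and the adapter file for the library kit, keeping mates together, and pass the reads to Trinity.

All three tissues will go in, because more libraries bring more coverage and more genes. I will make one assembly from the pooled reads. I will also assemble each tissue alone, then merge and cluster those transcripts. Pooling in Trinity can lose genes that appear in a single library's assembly, while merging can leave extra redundancy. The counts of complete and duplicated BUSCO genes will tell me which version to hand over.

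For the routine quality report, I will record BUSCO recovery, the share of transcripts with complete open reading frames and the fraction of reads that map back. If all three were poor, particularly with raised GC content, I would check for surviving adapters and try a stricter trim. Nothing in hand suggests that, so I will tell her the preparation is fine and start today.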